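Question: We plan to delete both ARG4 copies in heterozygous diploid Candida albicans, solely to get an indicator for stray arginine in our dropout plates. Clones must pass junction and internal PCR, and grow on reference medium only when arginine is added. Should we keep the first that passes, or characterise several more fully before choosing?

Best answer: A leftover gene copy is the obvious concern, but your internal PCR covers that.

You are also growing altered cells before using them, which favours those least affected. After polyethylenimine transfection, for instance, edited cells can dwindle, probably because neighbours that received less toxic reagent outgrow them. In Candida, independent verified nulls can all have long homozygous stretches, possibly because only those cells survive. Anyone claiming dispensability or gene function therefore needs genome-wide comparison with the parent and control edits.

Your clone might have such stretches too, but you are making neither claim. An indicator only has to depend on arginine, and you test that directly, whatever its genetic basis. Freeze the first clone that passes, and streak it on each batch beside a supplemented plate.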